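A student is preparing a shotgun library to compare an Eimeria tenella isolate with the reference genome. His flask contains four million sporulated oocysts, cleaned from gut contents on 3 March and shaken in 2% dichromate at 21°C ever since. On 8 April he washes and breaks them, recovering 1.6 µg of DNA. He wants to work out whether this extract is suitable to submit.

A hasty verdict that these oocysts needed more aging would cost weeks for no known benefit. Reads sample all the DNA present, so depth equals reads × trimmed length × nuclear fraction ÷ 53 Mb. In fresh or newly sporulated preparations, host and bacterial DNA can push that fraction near zero, and weeks in dichromate probably let it decay. His flask has already had five weeks at room temperature. Its expected content is 4 × 0.5 = 2 µg, so 1.6 µg shows no excess. He should submit the extract and check mapping as usual.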